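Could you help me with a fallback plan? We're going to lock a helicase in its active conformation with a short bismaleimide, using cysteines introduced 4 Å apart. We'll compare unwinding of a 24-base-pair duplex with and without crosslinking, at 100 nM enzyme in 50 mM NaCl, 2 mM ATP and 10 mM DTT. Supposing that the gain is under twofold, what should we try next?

Before changing the construct, consider whether leaving out a reagent really leaves out its effect. When something already in the tube does the same job, both arms respond and the gap between them narrows. Malaria parasites, for example, need glucose to release male gametes, yet release them perfectly well in "glucose-free" medium, because the usual serum supplement brings enough sugar.

Your hidden supplier could be the cysteine pair, which is close enough to form a disulfide and hold the enzyme active. If half the control is locked that way, and the two locks work equally well, twofold is the most you could see. You might abandon an excellent design.

Your DTT is no guarantee. In one helicase, activity attributed to such a bond persists at 10 mM and is inhibited only above about 50 mM. That figure comes from an amplification assay normally run hot, so find your own.

Run untreated mutant, crosslinked mutant and wild type through fresh DTT from 0 to 150 mM. A sensible first incubation is 100 mM at pH 8 for 30–60 minutes at room temperature. If a disulfide is responsible, only the untreated mutant should lose activity, whereas losses in all three suggest general inhibition. Choose the lowest concentration at which untreated activity, divided by crosslinked activity, reaches a low plateau, and repeat your comparison with that much DTT present throughout.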